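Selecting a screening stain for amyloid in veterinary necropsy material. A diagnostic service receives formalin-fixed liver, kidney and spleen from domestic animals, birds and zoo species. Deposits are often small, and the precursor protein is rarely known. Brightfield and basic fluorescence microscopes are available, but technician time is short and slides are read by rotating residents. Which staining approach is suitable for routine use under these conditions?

Use alkaline Congo red, screened by fluorescence and confirmed under crossed polarisers on the same slide. It detects amyloid without knowledge of the precursor or species-specific antibodies, and fluorescence makes small deposits much easier for inexperienced readers to find. Two inexpensive polarising filters will adapt most brightfield microscopes.

Cut sections at 8 to 10 µm, since thin ones give weak birefringence. For the Puchtler method, counterstain lightly with haematoxylin, then allow 20 minutes in alkaline, salt-saturated 80% ethanol and 20 minutes in the matching Congo red solution before dehydrating quickly. Add the alkali just before use. A commercial kit and all three organs in one block will save technician time. Include a known positive in every batch, cut recently because stored sections lose reactivity.

Have residents scan with a 10x objective and a Texas Red or TRITC filter, concentrating on vessel walls, glomeruli, the space of Disse and splenic follicles. Always include renal medulla, where deposits often predominate in cats and Shar-Peis. A positive call needs extracellular, salmon-pink material with green to yellow-green birefringence under bright illumination. Elastin, red cells and pigments can fluoresce, and collagen is usually whitish under polarisation, so keep reference images by the microscope and send fluorescence-only foci for senior review.

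Thioflavin S or T is a quick, sensitive alternative for large surveys with an experienced reader, but it is less specific, fades and still needs Congo red confirmation. It is most useful here as a second stain when H&E is suspicious but Congo red is weak, as can happen in cats. Reserve electron microscopy for unresolved cases, and immunohistochemistry or mass spectrometry for those where typing would change herd, breeding or collection management.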